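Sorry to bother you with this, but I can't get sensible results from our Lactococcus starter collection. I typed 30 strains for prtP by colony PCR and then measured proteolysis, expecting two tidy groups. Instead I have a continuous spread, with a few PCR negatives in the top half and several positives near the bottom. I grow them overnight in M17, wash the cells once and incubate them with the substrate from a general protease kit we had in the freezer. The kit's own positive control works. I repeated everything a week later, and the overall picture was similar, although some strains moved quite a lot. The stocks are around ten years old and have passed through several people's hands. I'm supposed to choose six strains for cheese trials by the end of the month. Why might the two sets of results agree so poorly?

Most likely your assay is barely measuring PrtP, so the spread reflects other differences between cultures. I'd consider these causes, in order:

1. M17 is rich in peptides, which repress prtP expression. Grow the strains in milk buffered with glycerophosphate, clear it with citrate to collect the cells, and assay at equal cell density.

2. The assay conditions may not suit PrtP. Calcium-free buffer releases it from the cells, so wash and assay with about 10 mM calcium chloride in MES at pH 6.5. General kits can also be too insensitive or pick up enzymes from lysed cells. The positive control only shows that the reagents work.

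3. The stocks may be mixed. Because prtP is usually on a readily lost plasmid, the colony you typed may not represent the culture you assayed. Streak them out, test several colonies each and refreeze verified ones.

4. Some PCR negatives may be false, through poor lysis or primer mismatch. Repeat those on purified DNA with a 16S control.

The quickest way forward is a milk acidification test on all 30. Inoculate washed cells at 1% into heat-treated 10% reconstituted skim milk, with and without 0.5% casein hydrolysate. Run duplicates at 30°C, include uninoculated milk and read the pH at six hours and overnight. Use the same inocula for PCR.

Strains that are fast in both are functionally proteinase positive, so a low kit reading points to the assay. Those that are fast only with hydrolysate probably lack working PrtP. Those slow in both may have lost lactose utilisation, which you can check by adding glucose. A fast PCR negative needs retyping.

Choose your six mainly on reproducible acidification, even if the PCR remains untidy. If you need a proteolysis figure, run an OPA assay on TCA supernatants of the unsupplemented milk cultures. Expect some spread among true positives, and don't automatically take the highest, since strong PrtP activity can make cheese bitter.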